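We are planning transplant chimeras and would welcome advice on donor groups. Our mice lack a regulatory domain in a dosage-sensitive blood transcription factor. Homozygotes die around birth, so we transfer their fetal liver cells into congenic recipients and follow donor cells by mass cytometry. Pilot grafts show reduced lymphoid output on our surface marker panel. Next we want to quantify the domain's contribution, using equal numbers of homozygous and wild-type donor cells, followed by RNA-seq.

The output of each graft reflects both how well the factor works and how much of it each donor cell contains. Transplanted cells keep their edited locus, so if the domain normally limits its own gene's expression, they can carry two to three times the usual protein. That excess can rescue part of lymphoid development. Equal cell numbers do not correct for it, and your pilot defect does not rule it out.

The priority is therefore to add deletion-over-null donors from the beginning. Set up timed Δ/+ × +/− matings, expecting equal quarters of Δ/−, +/−, Δ/+ and +/+ embryos. Continue the Δ/+ intercross for Δ/Δ. Include complete-loss donors, using conditional deletion if null embryos die too early.

Next, add a metal-tagged antibody against a preserved part of the factor and stain permeabilized cells. Gate donor cells at a shared stage and calculate R = (mutant − null)/(wild type − null) from signal on a linear scale. If counts are low, use geometric mean fluorescence from conventional flow. Elevated mRNA together with elevated protein would suggest feedback.

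For the principal cytometry and sequencing comparison with +/+ grafts, take the mutant whose R is nearest one. That will probably be Δ/− if Δ/Δ reaches double or more. When the rise is small, a single copy may supply too little, so compare Δ/− against +/− as well.

Follow both mutant grafts. Compensation is supported if Δ/− has less protein and poorer output while +/− performs almost normally. Any remaining excess in Δ/− means that you may still be understating the defect.

Finally, before quoting a percentage of the null effect, sort arrested cells without factor-regulated markers and compare global expression to check their stage. List null-only genes separately, as either earlier arrest or preserved function could explain them.

Only one factor underpins this reasoning, so measure yours. If abundance is normal, your original donors suffice.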